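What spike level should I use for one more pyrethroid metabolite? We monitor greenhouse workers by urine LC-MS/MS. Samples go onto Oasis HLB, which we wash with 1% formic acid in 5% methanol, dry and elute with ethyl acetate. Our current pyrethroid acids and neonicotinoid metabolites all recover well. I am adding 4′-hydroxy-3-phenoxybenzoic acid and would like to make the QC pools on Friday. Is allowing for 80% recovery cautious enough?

Plan on about 10% until you measure it. With that wash and eluent, HLB can lose this phenolic acid almost completely while your other acids recover well. Bond Elut Plexa can recover it fully, but may lose polar neutrals such as 5-hydroxy-imidacloprid.

The evidence is limited, so run your whole panel on both sorbents first. For each, prepare pooled urine blanks, three aliquots spiked before extraction and three spiked afterwards. Percent recovery is 100 × pre-extraction spike area / post-extraction spike area. Choose the sorbent, and only then set your QC levels.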